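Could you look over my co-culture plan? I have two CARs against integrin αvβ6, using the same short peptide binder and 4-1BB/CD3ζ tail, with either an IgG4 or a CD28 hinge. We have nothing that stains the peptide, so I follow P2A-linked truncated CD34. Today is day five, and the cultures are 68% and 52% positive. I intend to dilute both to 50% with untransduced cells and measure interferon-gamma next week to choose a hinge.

Confirm that both cultures contain CAR protein before you dilute them. CD34 can look healthy while one receptor is almost absent, even between near-identical constructs. Your assay would report that as a hinge effect.

1. Today, wash and lyse about five million cells from each culture and from the donor's untransduced cells.
2. Load equal protein on a reducing gel. Probe with an antibody to the CD3ζ cytoplasmic region, starting near 0.2 µg/mL. Use another antibody species and fluorescence channel for GAPDH, which can run close to small CARs.
3. Find endogenous CD3ζ near 16 kDa in all lanes. Your CARs should run at about 0.11 kDa per residue, plus glycosylation.
4. With unsaturated bands, calculate CAR/GAPDH and divide by 0.68 or 0.52, as appropriate. This is a rough comparison with no validated cutoff.

If the values are comparable, dilute as planned, remembering that total protein does not prove surface display. A substantial difference confounds the hinge comparison. If one band is nearly missing, sequence that plasmid and test it without the CD34 cassette. Should expression and function return, compare both hinges in that format.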